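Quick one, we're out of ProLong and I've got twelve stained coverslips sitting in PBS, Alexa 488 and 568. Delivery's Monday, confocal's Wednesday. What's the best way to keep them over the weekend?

Leave them in PBS at 4°C in the dark and mount on Monday. Assuming they're fixed, Alexa 488 and 568 will keep well over a weekend.

- Keep each coverslip cell side up in its own well, with about 1 mL of fresh PBS in a 24-well plate or 2 to 3 mL in a 6-well plate.
- Seal the plate with Parafilm and wrap it in foil, since drying out is the main risk. Keep it away from the back of the fridge, where it could freeze.
- Add 0.02% sodium azide if it's handy, though clean PBS is fine for three days.
- If an antibody is known to bind weakly, post-fix all twelve in 2 to 4% formaldehyde for 10 minutes and wash three times before storing.

On Monday, let the ProLong reach room temperature, dip each coverslip in distilled water to remove salt, wick the edge and mount. Cure them flat and dark at room temperature, allowing 24 hours for Gold or Diamond and about 48 for Glass.

If the delivery slips past Tuesday, mount in 90% glycerol buffered with Tris at pH 8 to 8.5, with 0.5% n-propyl gallate if you have it. Seal with nail polish and you can image as soon as it's dry.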